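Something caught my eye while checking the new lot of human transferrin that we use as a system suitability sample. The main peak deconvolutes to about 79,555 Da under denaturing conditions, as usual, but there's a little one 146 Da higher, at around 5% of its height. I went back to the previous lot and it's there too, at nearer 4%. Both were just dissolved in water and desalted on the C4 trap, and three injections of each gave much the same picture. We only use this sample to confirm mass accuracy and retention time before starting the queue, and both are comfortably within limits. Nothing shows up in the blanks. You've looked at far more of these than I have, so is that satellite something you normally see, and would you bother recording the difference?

Yes, that satellite is normal for human transferrin, and your new lot sounds fine to use. An extra 146 Da is the mass of one fucose. Your main peak is the usual form carrying two biantennary glycans with two sialic acids each, and the peak near 79,701 Da is the same molecule with a fucose on one of them. A few percent of this is expected in plasma-derived material.

I wouldn't read anything into 4% versus 5%. Fucosylation varies between donor pools, and baseline subtraction and deconvolution settings can move a peak that small by a similar amount. Either way, it has no bearing on the mass or retention time you use for suitability.

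I'd record it once in the lot changeover notes, mainly to save the next person wondering about it:

- Note the lot numbers and that mass accuracy and retention time passed for both.
- Add a line such as "Satellite at +146 Da, consistent with fucosylation, about 5% of main peak height (previous lot about 4%, three injections each)."
- Save one spectrum from each lot with the deconvolution settings, so you have a like-for-like reference for the next changeover.

You may also notice small peaks about 291 Da below the main one, from one fewer sialic acid, or about 656 Da above it, from an extra sialylated antenna. Those are ordinary transferrin glycoforms too.

There's no need for further injections or an acceptance limit on the satellite, so go ahead and start the queue.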